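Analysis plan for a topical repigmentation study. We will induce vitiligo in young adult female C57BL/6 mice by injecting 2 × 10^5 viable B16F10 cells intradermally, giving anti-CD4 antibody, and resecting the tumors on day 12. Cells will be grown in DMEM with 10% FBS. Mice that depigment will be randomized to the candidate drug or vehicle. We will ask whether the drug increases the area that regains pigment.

The usual practice is to accept any viable harvest, which lets in black pellets. In one stock at least, these give smaller day 12 tumors under our conditions than gray to white pellets. Pale cells are also said to induce vitiligo better.

We will therefore keep cultures at or below 80% confluence, splitting about daily, and use them 3–5 passages after thawing. Each harvest must be gray to white and at least 95% viable. A black harvest will be replaced from frozen stock regardless of viability. Color and confluence will be recorded for each batch.

Even with pale cells, tumors typically measure 5–15 mm on day 12. Because undersized and oversized tumors are reported to impair induction, mice outside that range will be excluded before randomization, and their numbers stated.

Repigmented area will be scored blind and compared between arms, adjusting for baseline area and cell batch. Since only 60–80% of mice depigment, we will inject the required number divided by 0.6, plus an allowance for size exclusions.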